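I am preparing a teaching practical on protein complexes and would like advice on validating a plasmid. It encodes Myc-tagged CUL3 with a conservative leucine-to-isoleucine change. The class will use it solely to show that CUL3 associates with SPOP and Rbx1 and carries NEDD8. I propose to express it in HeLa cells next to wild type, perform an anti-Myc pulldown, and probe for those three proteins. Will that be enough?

Yes, go ahead with that design. More would be needed if you wanted to claim that the variant degrades a substrate normally. The E358Q form of CUL3 shows why, since it assembles and is neddylated in cultured cells but does not drive down EWS–FLI1. A claim about function would call for measurements of substrate level and adaptor–substrate binding.

Your students, however, will only be demonstrating assembly and neddylation, and your assays measure exactly those properties. Nothing in the practical depends on what happens to a substrate afterwards.

Express the two constructs at similar levels and include an empty-vector sample to reveal background binding to the beads. Save some of each lysate as input, carry out the pulldown, and blot for Myc, SPOP, Rbx1 and NEDD8. Judge each signal relative to the amount of CUL3 recovered, and check that the NEDD8 signal lines up with the upper cullin band. If the variant resembles wild type, note that it assembles and is neddylated normally, and use the plasmid for the class.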